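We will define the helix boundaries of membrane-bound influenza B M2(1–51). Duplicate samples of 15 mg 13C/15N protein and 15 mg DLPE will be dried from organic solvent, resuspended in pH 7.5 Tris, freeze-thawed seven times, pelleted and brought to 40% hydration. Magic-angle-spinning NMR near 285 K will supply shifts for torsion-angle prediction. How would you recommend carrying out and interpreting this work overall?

I recommend proceeding as planned, since this design should locate the transmembrane helix to within roughly one or two residues at each end. Assign the backbone with two-dimensional carbon correlation spectra and NCACX and NCOCX experiments, reference the shifts carefully, and predict torsion angles with TALOS-N. Call a segment helical where consecutive residues show positive Cα and carbonyl secondary shifts, slightly negative Cβ secondary shifts, and confident angles near −60° and −45°. Place the boundaries where that pattern ends in both samples. Residues missing from cross-polarisation spectra may be mobile and should be left unclassified unless assigned by other spectra.

The short DLPE chains raise the question of whether the bilayer could impose a different backbone conformation. That would require a substantial mismatch with the protein's hydrophobic length. At 285 K, however, DLPE is below its melting transition of about 303 K, and its extended chains give a hydrocarbon thickness of roughly 25 to 30 Å. This is close to that of common fluid bilayers and suits a membrane span of about 20 residues. Helices generally accommodate the remaining few ångströms by tilting and moving side chains, which costs far less than breaking backbone hydrogen bonds inside a membrane.

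The ordered lipid also helps by suppressing motions that weaken dipolar transfer. The resulting limits can reasonably be reported as the helix boundaries of membrane-bound BM2(1–51) at pH 7.5, with the lipid and temperature stated.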